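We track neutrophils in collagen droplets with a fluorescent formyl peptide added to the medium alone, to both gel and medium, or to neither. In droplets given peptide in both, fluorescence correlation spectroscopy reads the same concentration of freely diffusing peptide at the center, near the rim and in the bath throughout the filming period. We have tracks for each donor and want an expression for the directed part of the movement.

Subtract the outward velocity of the droplets given peptide in both compartments from that of the droplets given it in the medium alone. The justification follows from what moves the cells.

Each step changes a cell's distance from the center by Δr, giving v = mean(Δr)/Δt. In a gradient, this consists of steering, C, plus any drift, A, that stimulated cells show for other reasons, such as droplet geometry. The control contains approximately the same A, plus steering, G, along any gradient remaining there. Therefore:

v(medium alone) − v(both) = (C + A) − (A + G) = C − G.

This would underestimate C if equal additions left unequal free concentrations, as might happen when collagen adsorbs an attractant. Here, however, the freely diffusing peptide was measured, and it is level from center to bath during filming. Thus G is zero, and the ordinary difference estimates C.

Calculate it for each donor using the same window and frame interval, and report the mean with its confidence interval. For chemokinesis, compute s = mean(step length)/Δt and take s(both) − s(neither).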